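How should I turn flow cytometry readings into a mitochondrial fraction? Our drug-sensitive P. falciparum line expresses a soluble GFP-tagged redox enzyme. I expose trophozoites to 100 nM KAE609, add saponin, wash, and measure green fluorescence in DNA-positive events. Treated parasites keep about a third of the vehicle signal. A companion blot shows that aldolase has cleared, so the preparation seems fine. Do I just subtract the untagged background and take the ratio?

The detail that matters is that aldolase is your only evidence of extraction at 100 nM. Other cytosolic proteins can be partly retained at that concentration and fully released at 1 µM. Your cytometer would count any such leftover GFP as mitochondrial.

Set up three tubes containing vehicle, 100 nM and 1 µM KAE609, and incubate for 2 h. The parasites should be synchronous, about 30–34 h old, and in medium with normal sodium. Without removing the drug, add saponin to 0.05%, using a lot proven to give drug-dependent aldolase release. Wash twice with PBS and acquire promptly. If a preparation retains aldolase, suspect rings or the saponin before the dose.

Then divide background-subtracted mean fluorescence at 1 µM by the corresponding vehicle value. If it is below your 100 nM result, extend the series until it levels off. Evidence across proteins is thin, so ideally require a cytosolic version of your fusion to reach background.

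Finally, image unfixed cells on poly-lysine within about 15 minutes. Diffuse fluorescence should be gone, and the remainder should overlap a mitochondrial marker.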